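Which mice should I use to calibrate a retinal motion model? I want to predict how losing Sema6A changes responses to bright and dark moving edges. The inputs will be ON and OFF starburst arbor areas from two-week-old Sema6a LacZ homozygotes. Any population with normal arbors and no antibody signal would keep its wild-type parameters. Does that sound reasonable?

Take your areas from a germline deletion with confirmed protein loss. OFF arbors shrink to little more than half size after deletion, yet look normal in the LacZ trap, perhaps because it still supplies some activity. You would be building an intact OFF population into a model where both should change.

The antibody can also overlook their Sema6A. Revisit negatives by imaging through the soma to its dendritic side, and use tagged protein or single-cell sequencing, which each reveal OFF expression. Fit both populations to the deletion measurements.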